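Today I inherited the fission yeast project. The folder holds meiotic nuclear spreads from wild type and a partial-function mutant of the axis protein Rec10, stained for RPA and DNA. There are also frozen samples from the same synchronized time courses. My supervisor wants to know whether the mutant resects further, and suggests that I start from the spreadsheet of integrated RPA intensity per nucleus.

I need to see where that fluorescence sits. Rec10 is related to Red1, and budding yeast short of Red1 more often show big RPA clumps in DAPI-poor patches. Even rad50S cells, with unresected breaks, have them. Anything similar here would inflate the spreadsheet values.

That evidence comes only from budding yeast, so I will check our overlays and stain rad50S versions of both strains. If there are no clumps, I need no correction.

If there are, I will let the controls set my area and DAPI limits, then tally clumps blind in at least 100 prophase nuclei per strain. Every nucleus stays in, but only foci and tracks on unfilled chromatin, outside clumps, count toward my background-subtracted signal. I will distrust that signal if the controls stay high or the comparison hinges on my limits.

Either way, brightness cannot give me tract length, particularly as Rec10 affects break formation. I will use the frozen cells for a hotspot Southern blot of resection and measure break levels separately.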